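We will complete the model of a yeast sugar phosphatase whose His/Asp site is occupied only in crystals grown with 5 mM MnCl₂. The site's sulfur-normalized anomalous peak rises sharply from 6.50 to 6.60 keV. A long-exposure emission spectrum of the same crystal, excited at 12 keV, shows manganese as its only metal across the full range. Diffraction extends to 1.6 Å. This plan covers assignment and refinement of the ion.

The ion will be modeled as manganese. A site that depends on an added salt can be misassigned when the crystal also carries a tighter-binding metal, usually stray zinc, because a mixture still gives a jump at the added metal's edge. That requires the second metal to be in the crystal. Excitation at 12 keV is above the edges of zinc, copper, nickel, cobalt and iron, so any of them holding an appreciable share of this site would have appeared in the spectrum. None did, and the existing jump places manganese at the site. Further diffraction data are unnecessary.

We will place Mn²⁺ at the anomalous peak, build its coordinating waters and refine with scattering factors appropriate to the collection energy. We will refine its occupancy, compare its B-factor with those of its ligands, and inspect bond lengths and residual density. The report will include the spectrum and both anomalous maps. The assignment will describe this crystal, leaving open which metal the enzyme uses in yeast.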